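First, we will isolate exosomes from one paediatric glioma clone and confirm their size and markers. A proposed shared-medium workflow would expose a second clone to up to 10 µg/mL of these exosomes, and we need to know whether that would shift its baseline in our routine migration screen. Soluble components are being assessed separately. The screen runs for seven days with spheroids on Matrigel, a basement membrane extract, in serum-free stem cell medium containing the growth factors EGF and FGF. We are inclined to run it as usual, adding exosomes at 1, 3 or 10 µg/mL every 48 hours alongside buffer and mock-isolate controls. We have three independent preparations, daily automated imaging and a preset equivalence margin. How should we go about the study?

My first question is whether EGF and FGF could conceal an exosome effect. Both drive signalling that promotes growth and movement, and Matrigel supplies further cues, so exosomes acting through the same pathways might add little. Would removing the growth factors help? It might reveal what the exosomes can do in deprived cells, but the decision concerns the baseline of the routine screen, which contains those factors. An effect that disappears in that medium does not shift that baseline, so the usual conditions are the right ones.

Could the exposure be too weak or too brief? The top dose matches the workflow's stated maximum, and adding it every 48 hours replenishes vesicles lost to uptake or decay. Any accumulation would make the test more demanding, while the lower doses allow for a response that peaks below the maximum. Material introduced by isolation is covered by the mock isolate, and soluble components have their own assessment.

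Might seven days of proliferation be confused with migration? Outgrowth can reflect both, which would complicate a claim about mechanism. Here, though, a change in the routine readout matters whichever process causes it. Daily imaging would also expose an early difference that vanished as outgrowth levelled off.

Finally, could noise pass for an absence of effect? It could if the criterion were merely a nonsignificant difference. With a preset equivalence margin, the confidence interval across the three independent preparations must fit inside the acceptable range. Greater variability widens that interval and gives an inconclusive answer, so it is unlikely to produce false reassurance.

Run the screen as usual, with the proposed doses, schedule and controls, and judge the result against your preset margin. I cannot say in advance whether the baseline will move, but I am confident that this design tests the question your workflow depends on.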